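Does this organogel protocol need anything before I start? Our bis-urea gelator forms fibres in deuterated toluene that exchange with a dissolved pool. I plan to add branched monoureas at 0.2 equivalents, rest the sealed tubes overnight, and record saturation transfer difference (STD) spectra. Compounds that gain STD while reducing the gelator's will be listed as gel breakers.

Best answer: You're scoring rivalry for sites on something whose size isn't fixed. A reversible aggregate can enlist an apparent rival as building material, changing both how much solid exists and how quickly it exchanges.

In an amino acid hydrogel, even a bulky, visibly exchanging additive can co-assemble and stiffen the network while gelator STD drops, probably through slower release. I can only suspect this in your organogel, but it would put strengtheners on your list of breakers.

A drop is compatible with any outcome for stiffness, so pair it with two measurements. Determine dissolved gelator from fully relaxed proton spectra at plateau, using a coaxial standard and a control of equal gelator concentration. Then seek rigid monourea by carbon-13 cross-polarisation magic angle spinning (CP/MAS), keeping the solvent in. Broad additive peaks would suggest incorporation, while increased dissolved gelator would favour softening. List a breaker only when rheology agrees.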